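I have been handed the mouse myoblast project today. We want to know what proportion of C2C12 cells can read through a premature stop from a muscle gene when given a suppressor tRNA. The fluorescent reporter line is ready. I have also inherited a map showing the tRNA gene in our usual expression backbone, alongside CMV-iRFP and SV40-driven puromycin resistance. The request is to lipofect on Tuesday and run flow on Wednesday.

Looking at the map, I see two Pol II cassettes sharing a molecule with my Pol III gene. Using different polymerases does not make them independent. The CMV unit alone could cost me most of my readthrough-positive cells, and I might blame the stop codon, because iRFP and the brightness of the few responders could look fine.

Reversing the insert probably won't help, and deleting iRFP would still leave the resistance cassette. I will put the tRNA in a bare bacterial backbone and deliver iRFP separately.

My pilot needs five conditions: tRNA alone, tRNA plus separate marker, the inherited plasmid, that plasmid with both Pol II promoters disabled, and marker alone. The last two tell me about size effects and background. I will match molar amounts and make up the mass with promoterless DNA.

At 12 hours and at Wednesday's endpoint, I will record responders as a share of all live cells, with brightness listed separately. The evidence is limited to short experiments in human cells, so I need my own numbers, including confirmation that the mixture performs like tRNA alone.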